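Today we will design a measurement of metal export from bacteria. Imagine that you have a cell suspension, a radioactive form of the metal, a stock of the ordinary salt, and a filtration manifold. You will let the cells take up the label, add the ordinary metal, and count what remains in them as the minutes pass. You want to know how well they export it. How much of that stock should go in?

Most people add a huge excess to be safe, forgetting that the cells experience the chase as a dose of metal. Take zinc-replete *Cupriavidus metallidurans* without its resistance plasmids. In buffer, it still loses radioactive zinc under a 1 mM chase, but the initial net rate is some 40% below that at 0.1 mM. The likely explanation is overload. Your precaution makes the strain look like a worse exporter, although slower label loss alone does not show that less zinc is leaving.

For that strain, pulse with 1 µM tracer for 20 minutes, then chase with 0.1 mM for 20 minutes.

We cannot assume that other metals or species behave this way. With those, load one batch and divide it. Give one half your usual chase and the other a tenth as much, keeping it far above the tracer. Plot the fraction of label remaining over time. If the stronger chase consistently leaves more behind, try the weaker one first. Then record your answer as a net rate at the dose you used.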